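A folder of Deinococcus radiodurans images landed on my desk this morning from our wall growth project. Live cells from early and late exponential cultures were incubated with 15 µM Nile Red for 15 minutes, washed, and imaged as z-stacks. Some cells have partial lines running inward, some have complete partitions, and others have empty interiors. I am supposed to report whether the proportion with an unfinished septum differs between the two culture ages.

Can I take an empty interior at face value? I could not if these were outlines from a half-hour BADA pulse. In live D. radiodurans, that wall probe labels the periphery and leaves growing septa essentially dark. The contrast is useful for following expansion during a chase, but finding the septa then takes a membrane stain.

These cells were stained with Nile Red, which is already that membrane stain. It diffuses through membranes and shows septa without having to be built into the wall. I can score the images in the ordinary way, with no further labeling.

I will hide the sample names and step through each stack so that I catch ingrowth outside the middle plane. A complete partition marks the boundary between two sisters, a partial line counts as an unfinished septum, and an empty interior counts as no visible ingrowth. For each culture, I will divide the number of cells with unfinished septa by all cells scored. Then I will compare the two ages, treating independent cultures as the replicates.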